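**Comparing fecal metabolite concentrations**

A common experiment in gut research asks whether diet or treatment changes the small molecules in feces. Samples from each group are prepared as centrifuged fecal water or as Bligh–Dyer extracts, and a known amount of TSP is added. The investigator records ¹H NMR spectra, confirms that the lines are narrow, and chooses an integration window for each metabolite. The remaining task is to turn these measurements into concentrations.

Sharp peaks in a fecal spectrum can stand on a broad background that varies between samples. It lies at 1–5 ppm, probably comes from residual macromolecules, and can be stronger after Bligh–Dyer extraction. Consequently:

Measured integral = true area + (mean background height × window width).

Weak peaks suffer most. If background supplies a fifth of an integral, the concentration is 25% too high, and unequal backgrounds can imitate a treatment effect. Normalization, linear baseline correction and longer relaxation delays all leave this error.

1. Superimpose equally scaled spectra, magnify 1–5 ppm, and look for fanning baselines. Test whether the gaps between peaks differ by group. Flat, consistent baselines can be left alone.
2. Otherwise, preferably ultrafilter the fecal water. Wash 3 kDa filters ten times to remove glycerol, then centrifuge samples at 14,000 × g for 30 minutes at 4 °C.
3. Where that is impractical, filter matched aliquots from every group and correct the unfiltered spectra numerically.
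4. Convert a search width W into points: n = W/(Hz per point). For each phased spectrum y, compute z(i) = y(i) − min[y(i−n), …, y(i+n)]. Subtract the mean of the first sixteenth of z, which must be signal-free, from all points.
5. Begin at W = 175 Hz and try several values. Small widths cut into peaks, while large ones leave background. Use the width that best reproduces the filtered baselines for all groups.
6. Exclude the widened water region and reintegrate. Confirm that fanning has gone, and compare raw with corrected areas to estimate the bias.

Believe differences that survive nearby widths and appear in the filtrates. Keep one preparation per comparison, since subtraction cannot restore extraction losses or repair protein-broadened TSP. Support for this correction is limited and mainly visual, so check important concentrations by standard addition.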